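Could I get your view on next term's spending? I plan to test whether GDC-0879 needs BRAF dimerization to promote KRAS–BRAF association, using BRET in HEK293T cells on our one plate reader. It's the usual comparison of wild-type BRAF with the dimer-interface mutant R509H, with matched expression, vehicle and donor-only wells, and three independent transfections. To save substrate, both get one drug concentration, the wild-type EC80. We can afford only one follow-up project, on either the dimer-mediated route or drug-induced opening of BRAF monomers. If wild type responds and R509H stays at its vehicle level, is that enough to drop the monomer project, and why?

I am being asked to abandon a project on a flat signal, so I need to know what else could flatten it. Matched expression deals with unequal protein levels, vehicle wells cover the solvent, and donor-only wells correct for bleed-through. The tags could constrain BRAF, but both constructs carry them, and a wild-type response shows that they can report recruitment. Residual dimerization of R509H would tend to preserve a response, so it would not explain a negative.

The harder question is whether the mutation changes how much drug is bound. R509 sits at the end of the αC helix, and dimerization stabilizes that helix in its inward position. GDC-0879 favours the same conformation. If drug binding promotes dimerization, thermodynamic coupling requires that dimerization also promote drug binding. Weakening the interface can therefore reduce apparent affinity, even if a drug-bound monomer opens and binds KRAS perfectly well.

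The wild-type EC80 leaves little room for that. With a Hill slope of one, it is only four times the EC50. A tenfold loss of potency would leave the mutant at about 29% of its maximum, and a thirtyfold loss at about 12%, which could disappear into the noise of three transfections. I do not know the actual shift, but nothing here excludes one that large. A flat result could thus mean either that occupied monomers cannot respond or that too few monomers were occupied, and those readings favour opposite projects.

So I would not drop the monomer project on this result, since there is a real risk of mistaking lower potency for a requirement for dimers. I would spend the extra substrate on full concentration curves for both constructs, reaching at least a hundred times the wild-type EC50 if solubility permits. A shifted curve with a substantial plateau keeps the monomer route alive. If R509H stays flat, I would confirm that the top dose engages it in cells, for example by thermal shift, and then fund the dimer project.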